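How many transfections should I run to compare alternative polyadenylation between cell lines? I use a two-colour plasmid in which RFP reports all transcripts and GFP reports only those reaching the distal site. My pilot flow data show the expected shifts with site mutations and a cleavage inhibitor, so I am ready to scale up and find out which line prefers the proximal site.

Get the reporter into the genome with piggyBac first. Extra transient replicates will not undo the masking of cell-line differences that can occur despite controls like yours. Integration can reveal the preference that native genes show.

Prepare three independent pools per line, select until loose plasmid is gone (about two weeks), and measure median log2(RFP/GFP) in RFP-expressing cells. Subtract each line's value for an integrated distal-only control, and the larger result indicates greater proximal use. This has not been tested broadly, so see whether an endogenous RT-qPCR panel agrees.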